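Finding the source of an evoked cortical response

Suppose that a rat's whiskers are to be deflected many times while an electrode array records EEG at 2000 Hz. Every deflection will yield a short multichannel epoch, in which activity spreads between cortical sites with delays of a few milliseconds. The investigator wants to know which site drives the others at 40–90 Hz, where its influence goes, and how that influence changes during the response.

Model each trial on its own, and average only the resulting connectivity. It is tempting to fit one General Linear Kalman Filter to all trials jointly. In whisker-evoked rat EEG at 1000–2000 Hz, however, that fit with typical adaptation constants fails to separate the true driver from the runner-up. It can still reproduce the signals excellently, so goodness of fit gives no warning. Overfitting of the extra lags needed at high rates is the likely cause, although that link is unproven.

1. Keep the full rate, and choose enough lags to span the longest expected delay. At 2000 Hz, 4 ms takes eight.
2. Set both adaptation constants to 0.02.
3. Run the filter on each trial and compute its squared partial directed coherence.
4. Average across trials, and rank sites by outflow at 40–90 Hz.
5. Compare peak latency with known physiology, since single-trial fits adapt more slowly and time peaks less accurately.

When timing is crucial and known delays span two or three samples at 500 Hz, downsample to that rate with antialiasing and fit jointly, using the same lag span and constants of 0.02–0.05. Otherwise, fit trial by trial.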